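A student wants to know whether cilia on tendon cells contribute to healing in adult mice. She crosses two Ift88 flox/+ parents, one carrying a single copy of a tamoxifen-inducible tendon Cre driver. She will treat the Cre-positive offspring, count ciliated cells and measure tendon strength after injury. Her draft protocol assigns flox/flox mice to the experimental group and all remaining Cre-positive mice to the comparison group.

**1. Which animals should she reassign, and why?**

She should give the flox/+ mice a group of their own, since tamoxifen will leave their targeted cells with one working Ift88 copy. In adult mouse muscle stem cells, that change can diminish both ciliation and regeneration, so using heterozygotes as controls understates the knockout effect. The evidence in muscle is limited and does not establish that tendon cells behave likewise. However, her draft assumes that one copy is enough without testing it. Tamoxifen-treated, Cre-positive +/+ littermates provide a comparison that needs no such assumption.

**2. What could the larger comparison group cost her?**

The observed difference equals the true difference times (1 − ph). Here p, the proportion of heterozygotes among controls, is 2/3, and h is their deficit as a fraction of the knockout's. Suppose h is 0.6. She would see only 60% of the effect, and the required group size would rise by 1/0.6², or nearly threefold. Although pooling triples her control numbers, it reduces power once h passes about 0.3.

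**3. How should she run the experiment and find out whether one copy suffices?**

She should first take the SD and the difference between +/+ and knockout mice from a pilot. Then n ≈ 16(SD/difference)² gives the group size for 80% power at 5% significance. About 8n pups will supply both groups, along with roughly 2n Cre-positive heterozygotes.

After identical tamoxifen treatment, she should stain uninjured tendon from at least four mice per genotype for a tendon cell marker, the ciliary base and the shaft. Only cells with a shaft count as ciliated. She should record absent, short (under 1 µm) and longer cilia as percentages per animal.

Finally, she should estimate h = (control − heterozygote)/(control − knockout) for ciliation and for healed strength, reporting the uncertainty. A small sample can easily miss partial loss, so failure to reach significance would not justify merging the groups.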